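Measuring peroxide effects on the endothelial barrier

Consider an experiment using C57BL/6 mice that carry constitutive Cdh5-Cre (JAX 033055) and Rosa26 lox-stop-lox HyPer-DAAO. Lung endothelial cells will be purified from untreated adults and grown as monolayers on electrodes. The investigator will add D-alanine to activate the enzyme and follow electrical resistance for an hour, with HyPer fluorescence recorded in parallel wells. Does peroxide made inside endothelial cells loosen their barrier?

The cross suits this question. Its additional expression in lumbar dorsal root ganglion and nodose neurons matters when those neurons can influence the outcome, as when a living mouse is fed D-alanine. Here the donors are untreated, and the enzyme is first activated in a dish containing no neurons, so a second driver is unnecessary.

Record a baseline, add D-alanine, and confirm peroxide production with HyPer. Compare resistance with L-alanine wells and with Cre-negative cells given D-alanine. Keep Cdh5-Cre, and interpret a fall specific to enzyme activation as an endothelial response.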